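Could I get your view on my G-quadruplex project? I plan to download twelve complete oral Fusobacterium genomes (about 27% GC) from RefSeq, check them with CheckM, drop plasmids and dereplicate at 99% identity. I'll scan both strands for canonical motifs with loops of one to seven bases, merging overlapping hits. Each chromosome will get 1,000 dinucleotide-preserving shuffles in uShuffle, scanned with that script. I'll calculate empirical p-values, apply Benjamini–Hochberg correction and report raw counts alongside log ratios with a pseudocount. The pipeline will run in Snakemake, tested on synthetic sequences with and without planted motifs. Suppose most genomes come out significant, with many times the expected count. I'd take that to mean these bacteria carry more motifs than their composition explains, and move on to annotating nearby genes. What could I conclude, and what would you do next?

A guanine run can join a canonical quadruplex only if three others lie within a few dozen bases, so I start with its immediate surroundings. The chromosome's average of 27% GC says little about those. It might sit in an AT-rich spacer, a purine-rich coding strand or a ribosomal RNA operon at roughly 50% GC. Shuffling the whole chromosome preserves overall dinucleotide counts but blends these neighborhoods together.

That matters because the motif requires at least twelve guanines. As a rough calculation, doubling local guanine frequency raises its probability by a few thousandfold. Small G-rich regions can therefore dominate the real count, while the shuffled chromosomes might average roughly one motif or fewer. A handful of ordinary hits would then appear highly enriched. Since related genomes share those regions, agreement across most of them could simply repeat the same effect.

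Other worries seem weaker to me. Merging overlaps and scanning both strands apply equally to real and shuffled sequences. A thousand shuffles give adequate resolution for twelve tests, and raw counts expose the pseudocount's influence. The synthetic sequences check the scanner, although they cannot show that the background is appropriate.

Inside the cell, each sequence also spends most of its time paired with its complement, with brief chances to fold during transcription or replication. A match therefore indicates only folding potential, but your claim concerns motifs, so that does not undermine it. What the result would establish is an excess over a compositionally uniform chromosome.

Before annotating nearby genes, I would make one change: repeat the test with a background that keeps composition in place, shuffling within each RNA gene and intergenic segment, and swapping synonymous codons within each protein-coding gene. If the excess survives, annotation becomes worthwhile. I am fairly confident that the present comparison risks overstating enrichment and pointing you toward genes that are merely G-rich, though I cannot tell how much of the excess would remain.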